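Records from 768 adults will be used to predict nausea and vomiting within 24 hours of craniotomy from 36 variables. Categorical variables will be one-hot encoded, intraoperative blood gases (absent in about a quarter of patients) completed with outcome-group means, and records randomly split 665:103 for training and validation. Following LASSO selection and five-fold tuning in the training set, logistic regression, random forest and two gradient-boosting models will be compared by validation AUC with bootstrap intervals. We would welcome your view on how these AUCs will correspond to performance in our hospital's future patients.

I start by asking what the validation patients have that a future patient won't. They come from the same records as the training patients, but about a quarter also carry blood gas values chosen according to whether they became nauseated or vomited. Every such patient with the outcome gets one set of means, and every one without it gets another. Because this precedes the split, roughly 166 training records and 26 validation records share a code for the answer. A future patient's outcome is unknown, so that code can't be supplied.

Would it matter if the two means were close? For logistic regression it might matter little, but trees can isolate repeated exact values even when they barely differ. LASSO could remove the problem by dropping every blood gas, although the imputation strengthens their apparent association and favours keeping them. If one survives and those patients are ranked almost perfectly, about 44% of case and non-case pairs include a patient whose outcome is revealed. As a rough illustration, a true AUC of 0.70 could become 0.83. The error therefore won't cancel between models, and both cross-validation and bootstrapping inherit it.

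I also wonder about having only 103 validation patients. That gives intervals of roughly ±0.10, too wide to separate similar models, but it adds noise without explaining a systematic advantage.

I expect these AUCs to overstate future performance, most strongly for boosting and random forest, which may win spuriously. I would split first, impute without the outcome inside each training fold, add an indicator for missing gases, and apply that fixed procedure to the validation records. Repeated nested cross-validation, followed by a test on later patients, would then give a credible and probably lower estimate for your hospital.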